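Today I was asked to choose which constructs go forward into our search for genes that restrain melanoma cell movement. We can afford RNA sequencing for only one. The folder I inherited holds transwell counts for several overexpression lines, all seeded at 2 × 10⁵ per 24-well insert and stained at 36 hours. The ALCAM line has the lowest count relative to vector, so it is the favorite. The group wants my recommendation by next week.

My choice depends on whether that low count really means slow cells. ALCAM is an adhesion molecule, and these membranes were essentially covered from the start. Cells could have spent 36 hours holding each other on top. We might even be about to sequence a faster line and interpret it as a slower one.

Before recommending anything, I will rerun the candidates and vector at 2 × 10⁴ cells per insert, with the original density beside them. I will try 4, 8 and 16 hours, keeping below the doubling time, and examine the tops before swabbing. I want the first countable time when the sparse cells are still mostly separate. Thin counts will mean scoring whole membranes and using extra inserts.

Then I will calculate candidate ÷ vector for each density at that time. If ALCAM stays similarly low in both, it remains a candidate. If its ratio moves, I will show both values and rank on the sparse one. Evidence for such reversals is thin, so I won't reject it on suspicion alone.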